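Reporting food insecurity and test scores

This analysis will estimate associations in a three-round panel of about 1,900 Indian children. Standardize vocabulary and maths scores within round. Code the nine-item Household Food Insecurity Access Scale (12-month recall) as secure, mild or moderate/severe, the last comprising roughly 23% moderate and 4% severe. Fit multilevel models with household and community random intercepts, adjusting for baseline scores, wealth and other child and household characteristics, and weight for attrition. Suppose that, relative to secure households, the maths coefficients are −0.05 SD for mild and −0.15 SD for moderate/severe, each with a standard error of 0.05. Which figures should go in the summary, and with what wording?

I'll trace the exposure first. A household's recollection of the past year becomes nine responses, then a severity category, and finally one of three groups. The last step discards the distinction between moderate and severe. Since 23 of those 27 percentage points are moderate, about 85% of the combined group is moderately insecure, and its coefficient mainly describes them. Could the severe minority still drive it? If the moderate association were only −0.05, the severe one would need to be roughly −0.7 SD, which seems unlikely. Pooling is reasonable, provided I keep the combined label.

Next I follow the scores. Standardizing within round leaves each child's position relative to peers, so the units are not marks or months of learning. Adjusting for baseline scores and wealth also sets aside some earlier disadvantage. That defines the comparison, and is no obstacle to reporting an adjusted association.

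Finally, I ask whether the two coefficients establish a gradient. Their 95% intervals are about 0.10 either side, so one excludes zero and the other does not. However, their difference is only 0.10, with a standard error of roughly 0.05 to 0.07 depending on their covariance. I would not claim a demonstrated dose-response relationship, or that mild insecurity has no association.

I would report both figures as follows: "Compared with children in food-secure households, children in moderately or severely food-insecure households scored 0.15 SD lower in maths (95% CI 0.05 to 0.25 lower), after adjustment for baseline scores, wealth and other child and household characteristics. The estimate for mild insecurity was 0.05 SD lower (95% CI 0.15 lower to 0.05 higher), which was not clearly different from zero. The moderate/severe group made up about 27% of the sample (23% moderate and 4% severe), and severe insecurity was not estimated separately."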